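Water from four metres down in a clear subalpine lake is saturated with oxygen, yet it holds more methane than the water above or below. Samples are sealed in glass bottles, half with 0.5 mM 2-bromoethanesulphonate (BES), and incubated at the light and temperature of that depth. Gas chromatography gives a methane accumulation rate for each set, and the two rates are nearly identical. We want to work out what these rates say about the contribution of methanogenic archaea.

Begin with what each bottle accumulates. Let M be methanogenic production and N the net balance of everything else:

control rate = M + N

BES removes a fraction e of M. In lit, oxygenated water it can also cause extra net production, S, which may be many times the control rate:

BES rate = (1 − e)M + N + S

Subtraction gives:

control rate − BES rate = eM − S

Reading this difference as M assumes that e = 1 and S = 0. Equal rates show only that eM = S, so they put no ceiling on M, even with verified inhibition. The procedure follows from these unknowns.

1. Because M needs separate evidence, measure mcrA and methanogen 16S rRNA genes and transcripts initially and finally, especially in controls. Absence at adequate sensitivity supports a minor role. Expression plus a decrease under BES supports a contribution of undetermined size.

2. To probe S, run both treatments in light and darkness, with sterile-filtered pairs for abiotic production. Add high light, about 500 µmol photons per square metre per second. Similar rises under BES and high light suggest phototrophs, although light also suppresses oxidation.

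3. Because the difference can take either sign, compare slopes two-sidedly. Sacrifice triplicates several times within the first day, monitor oxygen, and fit longer runs piecewise.

4. To examine other pathways, normalize transcripts of phnJ (methylphosphonate cleavage), pmoA (oxidation) and the pigment reductases DPOR and COR to recA. Increased DPOR and COR under BES signal effects on other organisms.

5. With negligible oxidation, balancing methane concentration C and carbon isotope value δ gives δsource = (Cfinal × δfinal − Cinitial × δinitial)/(Cfinal − Cinitial). Stimulated methane can fall below −55‰, so light values do not identify methanogens.

Cancellation is an inference, and the phototroph explanation rests on limited correlation. Since S varies, repeat across dates and apply no fixed correction. Without independent evidence, report only the net BES effect.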